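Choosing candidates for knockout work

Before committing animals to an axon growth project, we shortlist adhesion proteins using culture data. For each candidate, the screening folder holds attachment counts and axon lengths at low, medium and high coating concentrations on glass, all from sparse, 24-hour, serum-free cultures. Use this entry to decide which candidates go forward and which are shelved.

Ranking by improvement over uncoated glass is customary, but it can discard active proteins. Cells apparently lay down their own substrate even in these brief cultures. Strong promoters such as laminin still stand out, while others can disappear into the baseline.

1. Mark flat responders as unresolved, because flatness does not establish inactivity.
2. Retest them on hexagonal gold nanodot arrays with polyethylene glycol (PEG) silane between the dots. Eliminating background adhesion matters most.
3. Couple each ectodomain by a membrane-proximal His tag to nickel-loaded thiol-nitrilotriacetic acid on the gold, so that candidates share an orientation.
4. Vary spacing from about 30 to 140 nm to compare known doses. At one protein per dot, molecules per µm² equal 1.155 × 10⁶/d², with d in nanometers.
5. Run bare glass, laminin and PEG alone, because masking is not found consistently between labs and needs checking here. The PEG control must remain essentially free of cells.
6. Advance candidates that sustain growth against this empty background. Their axons need not outgrow those on glass to show that the protein suffices.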